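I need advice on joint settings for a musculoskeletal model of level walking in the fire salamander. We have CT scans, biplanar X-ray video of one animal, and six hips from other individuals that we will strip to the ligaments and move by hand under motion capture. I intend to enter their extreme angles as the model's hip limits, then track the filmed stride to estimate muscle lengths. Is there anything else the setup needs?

Test those limits against the stride before enforcing them. Hip extension in ordinary fire salamander walking can read around 20° beyond pooled cadaver hips, although how widely this holds is unknown. A hard stop would then clip your stride and change the muscle lengths.

First, screen the hips for leftover muscle and thin sampling, and pool them. Walking can exceed a single unusually restricted hip by over 60°.

Next, overlay the stride, comparing each endpoint and all three rotations together. Similar total excursions can conceal a shift.

Most importantly, if you find an excess, ask a colleague to redo the pelvic registration and X-ray alignment independently from your existing scans, for the disputed pose and the closest cadaver pose. The gap could be real or an offset, so do this before pulling harder on the joints or widening anything. If it disappears or is within the repeat error, it discredits neither dataset. Otherwise, try comparing whole strides from additional living animals.

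For now, make the extension limit trigger a warning, and reserve rejection for bone collision, disarticulation or a far larger overshoot.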